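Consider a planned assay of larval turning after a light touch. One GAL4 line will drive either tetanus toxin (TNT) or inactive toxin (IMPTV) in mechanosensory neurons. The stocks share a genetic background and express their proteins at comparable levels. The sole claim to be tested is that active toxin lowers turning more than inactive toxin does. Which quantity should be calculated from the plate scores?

Let B be the non-expressing mean, s any shortfall that occurs without synaptobrevin cleavage, and k the further loss from cleavage. In comparable stocks, the IMPTV mean is I = B − s, and the TNT mean is T = B − s − k.

Trouble arises when I is presented as normal behavior, because s can be positive, as it is for dilute pheromone attraction under R58F10-GAL4. This claim concerns only k. Subtraction gives I − T = k, with both B and s cancelling. Run the two planned genotypes and report I − T with its confidence interval.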